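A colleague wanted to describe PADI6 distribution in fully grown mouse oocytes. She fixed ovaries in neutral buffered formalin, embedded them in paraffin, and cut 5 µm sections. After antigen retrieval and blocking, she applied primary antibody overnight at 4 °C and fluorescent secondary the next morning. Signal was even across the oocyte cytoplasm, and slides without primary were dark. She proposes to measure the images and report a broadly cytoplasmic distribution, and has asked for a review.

Rejecting these images because of the overnight primary would waste sound work. Long incubations are a concern when oocytes are fixed in paraformaldehyde and stained whole. In that preparation, a night in antibody or even buffer can give PADI6 a false cortical ring, and prompt staining for one hour at room temperature is preferable. The evidence for that effect is limited and differs among labs, so anyone using whole mounts should check immediate against delayed staining.

Her material, however, was embedded and sectioned. Cutting exposes the interior directly to antibody, which is why sections serve as the reference for doubtful whole mounts. Her incubation is routine, and the analysis can proceed normally.

1. Select well-preserved, fully grown oocytes cut through the nucleus, so that grazing cuts do not stand in for the whole cytoplasm. Count each oocyte once across neighboring sections.
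2. Confirm that the images share acquisition settings and contain no saturated pixels in the measured regions.
3. Estimate background from oocytes on the slides without primary, and subtract it. Those slides control for autofluorescence and secondary binding, so cite the primary antibody's validation separately.
4. Draw an intensity profile across each oocyte. Define a cortical band of consistent width and an interior region, avoiding the nucleus, zona pellucida, and any tears.
5. Divide the cortical mean by the interior mean. Values close to one support an even distribution.
6. Summarize the values by mouse, and show their spread beside a representative image.
7. State the fixation, section thickness, retrieval, and incubation conditions in the methods.

If the measurements agree with what she sees, she should report PADI6 as distributed throughout the cytoplasm. She has no need to restain the slides or shorten her incubation.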